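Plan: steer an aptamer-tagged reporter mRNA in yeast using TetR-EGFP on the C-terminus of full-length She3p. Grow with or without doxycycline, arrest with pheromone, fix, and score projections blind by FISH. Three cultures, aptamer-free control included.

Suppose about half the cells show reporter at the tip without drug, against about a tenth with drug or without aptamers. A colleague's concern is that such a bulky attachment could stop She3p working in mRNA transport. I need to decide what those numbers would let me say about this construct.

The obvious reading is that the fusion carries the reporter to the projection, raising tip localization about fivefold over background, and that doxycycline switches this off.

The attachment is large, roughly 50 kDa, and could in principle obstruct She3p's association with Myo4p or the rest of the transport machinery. But a disabled fusion would leave the reporter near 10% in every condition. To get 50% anyway, some other route would have to deliver the RNA while requiring both the aptamers and drug-free TetR, which is far-fetched. The construct's layout also fits, since Myo4p binds the N-terminal part of She3p, away from the attachment. Partial impairment could lower the maximum, but it could not create the difference.

The obvious reading holds. With agreement across the three cultures, I can say that this C-terminal fusion is functional for directing aptamer-tagged mRNA to mating projections in about half of cells, and that doxycycline reduces localization to the aptamer-free level. That claim does not require wild-type transport efficiency, and the construct needs no redesign.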